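Does a solid support ever merely support? Biochemists fishing for a DNA-binding protein use beads carrying mutant DNA as a negative control. Some of the wanted protein clings to these anyway, so discarding everything found in the control can discard the answer.

Beads also mislead people testing molecular tweezers, compounds that keep two proteins apart. Some tweezers stick to the resin used to collect the proteins, and real inhibitors then appear inactive. In both cases, many feeble contacts with a large surface put material where nobody is expecting it.

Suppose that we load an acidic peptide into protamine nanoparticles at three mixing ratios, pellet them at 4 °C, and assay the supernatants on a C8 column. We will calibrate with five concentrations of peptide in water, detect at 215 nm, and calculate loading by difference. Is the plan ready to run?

Not yet. The column and tubing correspond to the beads, and the peptide to the molecule they detain. Standards meet these surfaces alone, whereas supernatants bring leftover protamine. If the standards lose more, the curve will be too shallow and loading will be understated.

On a C18 system, an acidic peptide can partly remain behind and elute in the following injection, especially when protamine is scarce. A stronger gradient may not cure this. The mechanism is unproven, and C8 needs its own test, so inject the highest standard with and without 75 µg/mL protamine, following each with a protamine-only blank. If the addition clears peptide from the blank, mix 190 µL of every standard and separated supernatant with 10 µL of 1.5 mg/mL protamine. Before running the series, confirm that the vials stay clear and the two peaks are resolved.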